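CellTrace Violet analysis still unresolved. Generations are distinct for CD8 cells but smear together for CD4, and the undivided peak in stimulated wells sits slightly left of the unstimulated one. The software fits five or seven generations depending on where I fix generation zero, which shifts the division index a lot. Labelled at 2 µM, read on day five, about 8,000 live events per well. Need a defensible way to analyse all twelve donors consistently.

I'll fix generation zero on the undivided peak in the stimulated wells, separately for each donor and subset, using the unstimulated well only to identify it. A slight leftward shift is expected, since activated cells lose some dye without dividing. Where that peak is missing, I'll apply the median offset from the other donors and flag the sample.

Two extra generations represent a fourfold intensity range, so a slight shift shouldn't produce them. The software is probably inventing peaks in the smear or the dim tail. For CD8s, I'll constrain the peak ratio to about 0.5, hold the width to that of generation zero, and allow no peaks within autofluorescence, ideally defined by stimulated, unlabelled cells. Division index is then a reasonable readout.

For CD4s, the data don't support counting generations. Their peaks often resolve less well, and 8,000 events split between subsets leaves few per peak. My primary readout for both subsets will therefore be the percentage of live singlets below the undivided peak, with the gate half a division down (about 0.7 times its median). I'll call this the percentage of CTV-low cells, since it overstates the fraction of starting cells that responded. If it saturates, I'll use log2 of the undivided peak's intensity over the whole population's geometric mean, which measures dilution without a fit.

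I'll write these rules down, apply one template to all twelve donors blind to condition, and compare treatments within donor. Concatenating technical replicates will help locate the peaks. To check robustness, I'll move the anchor 10% either way, then repeat using the unstimulated peak. If the treatment effect holds, the anchor choice is defensible, and if it doesn't, I'll report that dependence.

Next run, I'll try 5 µM with a viability check, mix cells and dye rapidly in protein-free PBS, read on day four, and collect at least 20,000 events per subset, including a stimulated, unlabelled well.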